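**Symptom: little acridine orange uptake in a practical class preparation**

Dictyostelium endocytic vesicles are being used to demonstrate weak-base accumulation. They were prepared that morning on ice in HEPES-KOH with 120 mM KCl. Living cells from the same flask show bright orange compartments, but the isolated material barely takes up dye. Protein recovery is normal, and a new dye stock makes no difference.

**Likely cause:** The vesicles may have lost their acidity before meeting the dye. Above about 25 mM monovalent ions, they can aggregate and alkalinize, probably because external cations exchange for internal protons while the cold pump has no ATP. Extra dye cannot compensate, and adding ATP afterwards may not rebuild the gradient.

**Remedy:** Start again, replacing the KCl with sucrose from lysis onward. Use 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Titrate to pH 7.3 with Tris, since KOH puts potassium back. Collect the vesicles by brief differential centrifugation at 4 °C, resuspend in this buffer plus 1 mM ATP and 10 mg/ml bovine serum albumin, and use promptly. Dilute the dye in the same buffer so that the sucrose never drops.

**Confirmation:** The salt limit is approximate, and not every laboratory sees the effect. Before class, pilot both buffers, inspect for clumps, and check that 2 µM nigericin reverses the dye uptake.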